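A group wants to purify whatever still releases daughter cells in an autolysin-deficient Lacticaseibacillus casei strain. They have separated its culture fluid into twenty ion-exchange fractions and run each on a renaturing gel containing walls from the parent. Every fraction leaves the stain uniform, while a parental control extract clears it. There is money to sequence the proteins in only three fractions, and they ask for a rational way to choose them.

The choice requires an assay that can see weak activity, so start with what produces a band. In a toy model, a wall fragment has n attachments, each independently cut with probability p. It escapes with probability pⁿ. For a strong enzyme, p approaches one and clearing occurs anyway. For a weak enzyme, release falls steeply as n rises, so active and empty fractions look alike.

The group should therefore lower n by using a poorly cross-linked derivative of their own strain, perhaps a class A penicillin-binding protein mutant with a confirmed increase in muropeptide monomers. Changing strains risks lowering p. Stripping wall polymers can raise p or reduce it to zero, so both states need testing.

They should autoclave washed exponential-phase cells, acid-strip and rewash half, and cast each half at 0.2% weight/volume. After rerunning the fractions and renaturing for 72 hours, they can choose those that give bands, then verify candidates by deletion and complementation.

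The mechanism is unproven and experience covers one enterococcal enzyme, so identically prepared parental gels belong alongside. Blank fractions may still contain hydrolases.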